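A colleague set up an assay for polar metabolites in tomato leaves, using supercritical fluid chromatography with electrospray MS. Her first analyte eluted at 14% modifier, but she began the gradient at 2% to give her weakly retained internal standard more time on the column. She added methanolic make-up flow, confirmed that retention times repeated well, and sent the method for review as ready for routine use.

The standard reaches the source while the mobile phase is almost all CO2. Electrospray can pulse there even with make-up flow, and repeatable retention says nothing about the resulting areas. Any scatter in the standard then enters every analyte's ratio. She should start near 10%, just under the 14% her first analyte requires. That setting has limited evidence behind it, so she should inject spiked leaf extract about six times at each start, compare the precision of raw areas and ratios, and confirm that the standard still clears the solvent front.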